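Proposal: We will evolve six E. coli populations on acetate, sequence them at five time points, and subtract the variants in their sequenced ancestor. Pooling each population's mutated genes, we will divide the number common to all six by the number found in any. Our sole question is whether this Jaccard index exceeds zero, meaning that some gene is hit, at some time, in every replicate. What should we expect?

Review: Inherited variants could create false sharing, but subtracting the ancestor deals with that.

The pooling caught my attention, because a ratio can shift with incidental entries in its denominator. Mutations detected once, in one population, swell the union, and can make a treatment with many of them seem less parallel than another. That may well lower your index too. To mislead, however, it needs a conclusion that depends on the index's size.

Yours depends only on whether the numerator is zero, and no number of private genes can change that. Expect a positive, possibly small, value if any gene appears in all six lists, and zero otherwise. Pool the samples as proposed, and name any shared genes.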